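A mycologist whose strain keeps growing on two different calcineurin inhibitors would naturally assume that it hardly needs calcineurin. Yet deleting the gene can hurt it considerably more. Both drugs may be falling short for one reason, perhaps poor entry into the cell. Agreement adds little when a single fault can spoil both tests.

**Exercise.**

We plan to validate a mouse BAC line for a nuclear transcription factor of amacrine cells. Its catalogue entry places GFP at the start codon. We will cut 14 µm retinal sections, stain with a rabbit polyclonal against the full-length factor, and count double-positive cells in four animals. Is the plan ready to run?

**Solution.** The plan treats two signals as separate evidence, but if they have one source they will match even when wrong. GFP and the stain correspond to the two drugs, and the transgene is their possible common fault. Wrongly labelled cells could then score as correct.

So it is not ready. A reporter said to replace the coding region can keep an in-frame native fragment that the antibody binds, making co-staining circular. Look for cytoplasmic staining that traces GFP and is absent from nontransgenic retina. Sequence the junction from the 5′ untranslated region into GFP, and stain cultured cells expressing any fusion found. If they stain, compare GFP in transgenics and native protein in nontransgenics against an independent amacrine marker.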